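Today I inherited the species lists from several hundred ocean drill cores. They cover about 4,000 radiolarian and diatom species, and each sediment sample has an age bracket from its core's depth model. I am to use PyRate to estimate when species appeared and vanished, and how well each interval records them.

One quick, smooth-looking run could give me wrong preservation rates. This many species calls for Gibbs sampling, and adding Gamma heterogeneity (-mG) can strand replicates at very different values while each appears converged. I don't know how often cores suffer this. I'll drop -mG, which should bring Gibbs into near-exact agreement with Metropolis-Hastings, and test that on a subset. Before pooling, I'll compare ten age-randomised replicates in every bin, following up big differences with independent chains on fixed ages. I'll also acknowledge that delicate and robust species are treated as equally preservable.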